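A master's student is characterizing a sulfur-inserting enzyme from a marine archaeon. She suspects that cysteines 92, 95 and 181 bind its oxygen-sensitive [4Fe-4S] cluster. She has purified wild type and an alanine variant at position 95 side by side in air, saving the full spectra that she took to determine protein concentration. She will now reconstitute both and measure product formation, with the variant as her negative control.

**Must her control be inactive if cysteine 95 is a ligand?**
No. Some enzymes are inactivated, but reconstitution can leave others with almost normal absorbance and roughly two-thirds of their activity.

**Which comparison would expose the weakness?**
She should calculate variant A410/A280 over wild-type A410/A280 from her saved spectra, then repeat after reconstitution and desalting. A low value that recovers suggests a weakened site has refilled.

**What else should she build?**
She needs the remaining singles, all doubles and the triple. Progressive loss without unfolding supports ligation, and the triple is her candidate negative control.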